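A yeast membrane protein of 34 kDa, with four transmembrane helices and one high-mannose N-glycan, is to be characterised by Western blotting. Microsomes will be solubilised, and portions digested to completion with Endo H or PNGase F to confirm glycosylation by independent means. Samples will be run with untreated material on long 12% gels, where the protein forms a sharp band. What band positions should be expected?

The prediction requires converting a difference in mass into a difference in distance. It is tempting to round a tiny difference to zero along the way, but this is safe only if the resolution is known and nothing else affects travel. In electrophoresis, shape, charge and bound detergent also count, which is probably why some very small modifications are visible.

Endo H cuts within the glycan core and leaves one GlcNAc, about 0.6% of this protein's mass. PNGase F leaves none, and changes the asparagine to aspartate, which may itself alter mobility. Anyone predicting identical products could mistake a gap between them for incomplete digestion, proteolysis or a second modification.

In fact, the Endo H product of such a protein can run perceptibly higher, despite the difference of only 0.2 kDa. Expect the untreated band highest, the Endo H band clearly below it after losing about 1–1.7 kDa, and the PNGase F band just below that. The final step rests on sparse, qualitative evidence and may not appear on every gel. To find out, place the digests in adjacent lanes, adjust loading until the bands are thin and equally intense, and repeat the run. A consistent offset indicates that the gel can distinguish one remaining sugar from none. If the bands stay level, it should not be used to make that distinction.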